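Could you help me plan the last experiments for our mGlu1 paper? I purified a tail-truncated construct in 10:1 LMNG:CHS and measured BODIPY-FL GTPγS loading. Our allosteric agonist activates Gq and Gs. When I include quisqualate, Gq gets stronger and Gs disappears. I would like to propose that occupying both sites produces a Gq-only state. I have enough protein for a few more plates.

Spend that protein on a lipid comparison. Detergent itself can produce your pattern, with one partner lost under one ligand condition and the other responses intact. Stronger Gq activation does not exclude this, and neither would more plates in LMNG/CHS.

Put some receptor into 12% bicelles made from DMPC and CHAPSO at 2.8:1. Alongside the detergent sample, test each G protein with vehicle, each saturating ligand, and the combination. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM fluorescent nucleotide for 10 minutes at 15 °C, provided your construct is comfortably stable there. Run Dunnett's test against each environment's own vehicle wells.

Follow with IP1 and cAMP in cells, including the combination. Coexpress a glutamate transporter to lower ambient glutamate, and include full-length receptor, since removing the tail can alter cAMP responses.

Propose ligand-directed selectivity if Gs stays off in lipid and cells. If bicelles restore it, report that the loss depends on the environment. The precedent for rescue is slim, and rescue would not rule out distinct active conformations.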